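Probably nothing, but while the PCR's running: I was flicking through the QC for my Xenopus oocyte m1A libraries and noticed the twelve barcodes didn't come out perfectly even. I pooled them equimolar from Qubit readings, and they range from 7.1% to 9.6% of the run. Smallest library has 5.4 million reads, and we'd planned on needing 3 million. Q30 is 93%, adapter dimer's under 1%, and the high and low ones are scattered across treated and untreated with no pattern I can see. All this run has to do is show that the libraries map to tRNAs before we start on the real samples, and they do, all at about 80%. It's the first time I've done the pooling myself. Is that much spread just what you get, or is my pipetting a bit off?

That spread is just what you get, and your pipetting is fine. An even share would be 8.3%, so every library is within about 15% of target, which is a good result from Qubit readings. Small differences in measurement, fragment length and clustering efficiency easily account for it.

Your smallest library has 1.8 times the reads you needed, the quality is good, and the mapping has answered the question this run was for. Pool the real samples the same way.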